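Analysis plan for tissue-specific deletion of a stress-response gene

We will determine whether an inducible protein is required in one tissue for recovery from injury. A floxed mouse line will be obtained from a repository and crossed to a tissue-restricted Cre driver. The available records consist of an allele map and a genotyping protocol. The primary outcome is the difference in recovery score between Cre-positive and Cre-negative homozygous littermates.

The primary comparison will proceed only after the controls are shown to express the gene normally. Insertions are usually harmless, but one that silences the gene would erase the group difference. Atf4 allele MGI:4360510, on limited evidence, is null without Cre because its loxP cassette disrupts the first splice donor.

We will sequence each insertion junction and inspect the splice sites. Offspring of Cre-free heterozygote matings will be assessed for survival, knockout traits and departure from 25% homozygotes at weaning.

The principal criterion will be induced protein in homozygotes divided by induced protein in wild-type littermates, measured in the target tissue and corrected for background and loading. An independent marker will verify induction, with downstream targets and RT-PCR as supporting checks. Runs without wild-type signal will be invalid.

Expression within wild-type variation, normal phenotypes and loss after Cre will permit the planned analysis. Partial expression will add a wild-type arm throughout. Absent expression will require a different validated allele or targeted knockdown.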